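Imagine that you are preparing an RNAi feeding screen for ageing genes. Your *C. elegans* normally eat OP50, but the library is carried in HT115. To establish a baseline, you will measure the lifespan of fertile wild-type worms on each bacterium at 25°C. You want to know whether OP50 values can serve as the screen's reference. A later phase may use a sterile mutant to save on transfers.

Question 1. Which test should lead the baseline analysis?

Choose the generalized Wilcoxon test in advance, and report logrank with it. HT115 gives these worms a mean lifespan about 15% longer, largely because fewer die young. Wilcoxon, in its Gehan-Breslow form, weights each death time by the number still at risk, so early deaths count most. Logrank weights the times equally and can miss the difference.

Question 2. Can you assume the same pattern in the sterile mutant?

No. The benefit is said to be missing in one sterile mutant, and could be in others. Compare Kaplan-Meier curves from 70–80 mutants per food, run together. An early separation that is mostly gone or reversed when three quarters are dead calls for Wilcoxon in later trials. A lasting or late separation calls for logrank.

Question 3. Would a nonsignificant logrank result justify an OP50 reference?

It would not. Only the confidence interval for the difference in means shows how large the food effect could be, and an overlooked food effect could make inactive clones look like longevity hits. Use concurrent empty-vector HT115 controls as the reference.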